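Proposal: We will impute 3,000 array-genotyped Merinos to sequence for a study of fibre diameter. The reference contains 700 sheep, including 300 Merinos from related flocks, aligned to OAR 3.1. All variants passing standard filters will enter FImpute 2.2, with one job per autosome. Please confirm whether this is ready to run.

Review: The usual concern is a poorly matched reference, but 300 related Merinos answer that. I am less sure about assuming that every stretch of the data is equally recoverable. Reconstruction from sparse clues tends to break down where the possibilities multiply and the clues thin out.

Here that means stretches crowded with sequence variants but short of array markers, where haplotypes probably cannot be told apart. Fibre loci within them could be missed, and one such stretch may cost you all of chromosome 10, because it can make FImpute abort.

Please amend the plan before running. Tabulate variants and markers per 1-Mb window, and flag departures from the chromosome medians in those directions. Delete chromosome 10's 70–74 Mb interval from the reference, targets and map, renumber the marker indices, and report it as untested. Remove other flagged blocks only if their chromosome aborts, starting with the most extreme. Carry the remaining flags into the association results, since a finished job can still be inaccurate there.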